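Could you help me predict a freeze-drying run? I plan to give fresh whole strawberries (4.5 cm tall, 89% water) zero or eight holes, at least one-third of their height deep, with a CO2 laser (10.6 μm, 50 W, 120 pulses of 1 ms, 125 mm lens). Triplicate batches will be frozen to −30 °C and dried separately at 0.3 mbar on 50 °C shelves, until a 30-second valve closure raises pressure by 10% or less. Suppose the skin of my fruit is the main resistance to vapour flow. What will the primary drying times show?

If the skin is the main resistance, vapour backs up beneath it and the ice runs warmer than the chamber pressure alone would dictate. Opening the skin lets the ice run colder, draw more heat from the shelf and sublime faster.

My first question is whether eight narrow holes are enough. Each receives 6 J, which can vaporise roughly 2 cubic millimetres of water, consistent with a channel about 0.4 mm wide and 15 mm deep. Together they offer about a square millimetre of opening. With an internal pressure of 1 to 2 mbar, that could pass very roughly several tenths of a gram per hour, against about a gram per hour for a large berry drying over a day or so. As the flesh becomes porous, vapour can reach the holes from a wide region, so they should be a useful bypass, although they won't remove all the resistance.

Juice could also fill the channels and freeze. To cancel the benefit, it would have to seal most of them for most of the run. Exposed ice sublimes early, however, leaving a porous residue, so I would expect only a delay unless the fruit melts and syrup enters the holes.

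Finally, the valve test responds to vapour release, so tightly skinned berries could pass while still holding ice. But 10% is only 0.03 mbar, which in a 50-litre chamber corresponds to roughly 0.1 g per hour. A batch with substantial ice should exceed that comfortably. Keep the loads equal and cut open the largest berries to confirm.

I expect the eight-hole batches to finish primary drying sooner. My rough guess is a saving of 10 to 30%, or several hours on a run of a day or more, with heat transfer and the dried flesh limiting further gains.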